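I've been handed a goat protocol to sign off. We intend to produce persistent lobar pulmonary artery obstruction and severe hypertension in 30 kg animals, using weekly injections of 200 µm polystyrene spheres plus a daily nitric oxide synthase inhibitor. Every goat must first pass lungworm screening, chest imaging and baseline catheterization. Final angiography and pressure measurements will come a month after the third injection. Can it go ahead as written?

Most reviewers would ask about existing lung disease in farm animals, but the entry screening covers that.

What catches my eye is the gap in scale between the plug and the pipe. A current carries debris past every channel wide enough to admit it. Fine material therefore closes scattered end branches, and the supply trunks stay open.

These spheres are a fifth of a millimeter across, and lobar arteries are many times wider. The inhibitor may raise vascular tone, but it won't hold spheres upstream. I expect peripheral embolism and suspect that the hypertension will be modest. Even a high reading could mislead us into reporting proximal disease.

The useful fact comes from young pigs. Long silk, with no drug, bead or clot to assist it, forms enduring fibrin-coated plugs in the large arteries, probably by becoming entangled. Mean pressure sits near 50 mmHg a month after the final dose. Whether goats respond likewise needs checking.

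I'll return the protocol and request a small silk-only pilot. We'll map the branches first, then flush 15 cm size 0 strands individually with saline, anticipating 15–30 per session. The weekly order will be left, right, left, preserving the right cranial lobe. Provisional pressure ceilings will be 40, 45 and 50 mmHg, with an earlier halt for declining output, mean systemic pressure under 60 mmHg or complete occlusion. Angiography and necropsy at four weeks should show central plugs before we commit the remaining goats.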